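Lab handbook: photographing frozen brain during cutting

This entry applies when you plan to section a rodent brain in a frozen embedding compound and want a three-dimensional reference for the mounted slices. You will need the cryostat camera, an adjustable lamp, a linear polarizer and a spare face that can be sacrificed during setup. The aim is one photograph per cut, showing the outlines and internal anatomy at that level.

1. Calculate Brewster's angle as arctan(n), using your medium's refractive index. The familiar 57° belongs to paraffin.

2. Put lamp and camera at that angle from the normal, on opposite sides, and set the polarizer to pass s-polarized light. This favors the surface over buried tissue.

3. Photograph the spare face, but do not commit yet. In paraffin-embedded human neocortex, this arrangement produces weak contrast and conspicuous vertical stripes.

4. Raise the lamp a few degrees at a time, aiming it down and photographing each position with camera and polarizer fixed. If frozen brain responds as that cortex does, a small rise will improve contrast and reverse gray and white matter brightness, leaving some stripes.

5. Examine an edge where tissue slopes under the medium. If the lamp is too high, hidden tissue can show even as the stripes disappear.

6. Identify tissues by anatomy and recheck thresholds after each move, since brightness depends on lighting.

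7. Keep exact alignment if it shows the anatomy clearly. Otherwise choose the smallest clear offset without show-through, and hold it throughout the series.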